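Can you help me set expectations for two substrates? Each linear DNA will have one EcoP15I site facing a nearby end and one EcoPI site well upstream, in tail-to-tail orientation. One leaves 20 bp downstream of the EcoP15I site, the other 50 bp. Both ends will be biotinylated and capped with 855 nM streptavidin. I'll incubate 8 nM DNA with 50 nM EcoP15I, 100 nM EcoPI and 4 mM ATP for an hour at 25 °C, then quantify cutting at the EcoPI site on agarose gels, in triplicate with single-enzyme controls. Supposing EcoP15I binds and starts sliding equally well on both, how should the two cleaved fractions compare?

EcoP15I uses a short burst of ATP hydrolysis to leave its site, then slides in both directions by thermal diffusion. Cutting at the EcoPI site occurs when it meets EcoPI bound there, which is why tail-to-tail sites work. Streptavidin caps help by keeping the sliding enzyme from falling off the ends.

Could the motor knock off the cap only 20 bp away? That would require sustained force against an exceptionally stable biotin-streptavidin bond. EcoP15I moves only briefly under power, and once diffusing it should simply turn back at the cap. Your 855 nM streptavidin is also roughly a fiftyfold excess over the 16 nM DNA ends, so an exposed biotin would be recapped quickly. Cap displacement should not distinguish these substrates.

Given equal binding and initiation, expect similar cleaved fractions at the EcoPI site for the 20 bp and 50 bp substrates, with little cutting in the single-enzyme controls. An extra 30 bp makes a negligible difference to the diffusive search over an hour.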